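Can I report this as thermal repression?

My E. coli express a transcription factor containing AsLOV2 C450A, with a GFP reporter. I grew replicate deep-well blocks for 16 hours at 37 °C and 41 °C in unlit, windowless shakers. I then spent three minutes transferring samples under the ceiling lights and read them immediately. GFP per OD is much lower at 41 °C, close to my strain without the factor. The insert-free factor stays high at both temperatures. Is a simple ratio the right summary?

Yes, use the ratio. Subtract the medium blanks, divide GFP by OD for each well, and divide the 37 °C mean by the 41 °C mean. Report that as fold repression, with the variation among independent cultures.

Light becomes a concern with C450A when cultures spend hours under blue illumination. An overnight exposure at around 6 W/m² can turn a dark-active hybrid off despite the mutation, lowering the 37 °C value and hiding the temperature response. Your cultures grew in darkness. Their only exposure was three minutes just before reading, which is the kind of handling C450A tolerates. Besides, the GFP you measured had already accumulated during growth, and a moment of altered transcription would hardly change it. You need no light correction or repeat experiment.

Your controls support the straightforward interpretation too. The insert-free factor remains active at 41 °C, so general heat damage to expression is an unlikely explanation. Plot both controls beside the hybrid, and mention that the warm value lies near background, which limits the precision of the fold change.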